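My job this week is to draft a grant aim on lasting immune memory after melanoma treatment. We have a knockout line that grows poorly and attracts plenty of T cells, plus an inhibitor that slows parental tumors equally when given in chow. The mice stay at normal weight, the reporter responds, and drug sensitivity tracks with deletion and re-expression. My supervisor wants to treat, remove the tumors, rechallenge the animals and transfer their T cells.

The essential first experiment is to see whether the drug still works in Rag2-deficient mice. If it works just as well, its benefit gives me no reason to promise T-cell memory. I'll propose medicated versus plain chow, and knockout versus parental melanoma, in deficient and normal hosts. I'll divide intervention means by control means and test the host interaction on log volumes. Ratios returning toward 1 without lymphocytes would support our premise.

Our present controls can't do that, since chow doses the whole mouse. Acriflavine is my warning: it can shrink the leukocyte population by half and bypass adaptive immunity, where Ago2 deletion triples it and requires that immunity. The precedent is limited and not consistently seen, so I must check ours.

I'll also review the compound for antiproliferative side activities and budget for CD45+ and subset counts per milligram, around day five and later. Falling counts would send me to blood, spleen and treated knockout tumors. Unless dependence and infiltration both mirror the deletion, the memory aim uses the knockout while we assess another compound.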